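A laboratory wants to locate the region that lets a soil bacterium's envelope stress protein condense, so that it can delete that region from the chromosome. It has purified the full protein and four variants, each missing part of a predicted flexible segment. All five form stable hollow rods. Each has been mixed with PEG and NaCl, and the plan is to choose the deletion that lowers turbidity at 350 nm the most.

Start with what produces the signal. Roughly, turbidity is the sum of scattering from oligomers, aggregates and droplets. Only the last term answers the question, yet a deletion could lower the total merely by shortening the rods.

Next, consider what feeds that term. If droplets depend on contacts between flexible segments, and assembly ties those segments up, crowding yields clumped rods. The droplet term may then be zero for all five proteins. It follows that they must be disassembled before they are compared.

Urea can do this, but it also unfolds cores and weakens condensation. Therefore, titrate each construct using light scattering and circular dichroism, tolerating some helix loss, and choose the lowest shared concentration U that dissociates rods while preserving cores. The argument fails if cores unfold first or assembly itself drives condensation.

Clumping may be hard to reverse, so urea must come before crowder. Dilution permits reassembly, so urea must also remain. If a premix at urea concentration P supplies a fraction f of the volume, and the crowder solution contains concentration C, conservation gives U = fP + (1 − f)C. Hence:

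C = (U − fP)/(1 − f).

For an illustrative U of 3 M, P of 4 M and f of 0.6, C is 1.5 M. Combine 30 µL of 50 µM protein premix with 20 µL of 1.5 M urea, 250 mM NaCl and 25% PEG 8000, both buffered.

Since scattering remains ambiguous, follow a five-minute reading with differential interference contrast imaging at fifteen minutes, at room temperature. Compare buffer, urea, PEG with salt, and the complete mixture. Test fluidity separately by photobleaching.

Finally, urea could act through denaturation, so check for droplets from an assembly-defective mutant without it. Preferably, rebuild the deletions in that background and map protein against salt. The deletion that most raises the droplet threshold is the candidate to test in cells.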